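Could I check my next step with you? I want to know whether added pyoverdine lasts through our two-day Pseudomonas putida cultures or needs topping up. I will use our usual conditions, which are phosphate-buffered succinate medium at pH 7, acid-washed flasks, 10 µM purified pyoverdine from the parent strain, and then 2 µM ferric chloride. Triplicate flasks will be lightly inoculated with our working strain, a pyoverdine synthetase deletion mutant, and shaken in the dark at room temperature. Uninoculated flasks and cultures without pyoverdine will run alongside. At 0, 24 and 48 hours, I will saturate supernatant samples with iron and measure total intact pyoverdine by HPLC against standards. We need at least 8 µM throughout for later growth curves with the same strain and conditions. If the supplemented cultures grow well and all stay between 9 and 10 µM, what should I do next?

A steady concentration would make biological sense here. Pseudomonas can take up ferric pyoverdine, release the iron in the periplasm and export the intact molecule for another round, so good growth need not use it up. Could new production be concealing a loss? With the parent strain that would be a real concern, but your synthetase mutant cannot make the peptide, so what you recover is what you added.

Your assay also measures the right thing. Iron quenches pyoverdine fluorescence and changes its spectrum, so a simple optical reading could drift as the cells removed iron. Saturating every sample puts the pyoverdine into one form, and HPLC against standards distinguishes intact material from breakdown products. Anything held in the cells or stuck to the glass would lower the supernatant reading, so it could not give you false reassurance. Evaporation could raise the reading, but you would need to lose over a tenth of the volume to make 8 µM look like 9 µM. That is unlikely in two days at room temperature, and your uninoculated flasks would give you a check on it.

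I see little room for a hidden dip between samples, either. With no synthesis, destroyed pyoverdine cannot reappear, and it is implausible that the small early population would hold a large share of it and then release it before 24 hours. Good growth means you will have tested persistence in the presence of a substantial population. The cultures without pyoverdine will tell you how much the supplement helps, but your conclusion about its survival holds whether or not they grow.

Since the later curves use the same strain and conditions, the result applies directly over those 48 hours. If every supplemented flask stays between 9 and 10 µM, you have at least 1 µM to spare, and I would be confident in that margin. Topping up would only add handling and change the concentration partway through a curve. Go ahead with the growth curves, using a single 10 µM addition at the start.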